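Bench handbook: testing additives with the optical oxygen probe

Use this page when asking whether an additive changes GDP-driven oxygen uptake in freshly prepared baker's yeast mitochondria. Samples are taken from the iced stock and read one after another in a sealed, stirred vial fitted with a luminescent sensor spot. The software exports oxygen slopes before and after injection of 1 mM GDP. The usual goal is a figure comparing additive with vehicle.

The slope steepens because nucleoside diphosphate kinase uses GDP and ATP to supply ADP. Expect the rate to roughly double in the earliest sample but possibly rise just a quarter in later ones, remaining there for hours.

1. Use 2 mM magnesium, 10 mM phosphate and 2 mM ATP, then 5 mM succinate. Adding ATP earlier steadies the baseline.
2. Leave sample one untreated and plot its GDP response separately. Its increment can be five times the others, inflating whichever group receives it, even under randomization.
3. Begin vehicle samples 15–30 minutes later, noting times since isolation. Continue until two consecutive baseline-subtracted responses agree within the probe's repeatability. The pattern is known from only one laboratory and strain, so it needs confirming each day.
4. Now run additive and vehicle in balanced order, averaging only these samples. Base replicate numbers on their scatter, because the settled increment is small.
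5. End the comparison with vehicle, which reveals any further decline.
6. Save oligomycin or carboxyatractyloside checks until afterward, because residue in the vial would suppress subsequent responses.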